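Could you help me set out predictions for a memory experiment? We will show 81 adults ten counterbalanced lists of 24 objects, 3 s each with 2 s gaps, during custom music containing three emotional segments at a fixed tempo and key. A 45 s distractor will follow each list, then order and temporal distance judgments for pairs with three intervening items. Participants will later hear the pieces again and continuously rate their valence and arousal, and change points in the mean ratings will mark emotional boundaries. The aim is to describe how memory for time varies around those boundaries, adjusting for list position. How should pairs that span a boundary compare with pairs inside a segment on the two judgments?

Both judgments depend on how well two objects are linked through a shared context. A shift in context tends to weaken sequential links and make the objects seem further apart. Every pair is actually separated by 20 seconds, so elapsed time cannot explain a difference, and list position is adjusted for.

Emotional transitions also change the sound, and acoustic change alone can segment memory. Fixed tempo and key reduce this contribution, but timbre, loudness and melody remain. Even with no effect of emotion itself, the same pattern could appear. That would matter for a claim that valence causes the effect, but it neither reverses the prediction nor undermines a description of memory around these boundaries.

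Ratings also lag the music, probably by a few seconds. Against a 20-second span, this should misclassify only some pairs near the edges and modestly weaken the contrast. If the transitions did not segment memory at all, the two pair types would look alike after adjustment.

Boundary-spanning pairs should therefore show less accurate order memory and be judged further apart than pairs within a segment. Both effects are likely to be modest, and are best described as accompanying musically defined emotional boundaries.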